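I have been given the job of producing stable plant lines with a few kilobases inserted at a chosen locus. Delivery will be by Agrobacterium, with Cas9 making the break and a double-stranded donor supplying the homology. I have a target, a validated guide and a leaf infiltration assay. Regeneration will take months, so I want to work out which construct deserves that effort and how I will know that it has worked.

Above all, I must try the donor's promoter at both ends. That means three otherwise identical constructs: U6 outside the left arm facing forward, U6 outside the right arm facing backward, and no promoter. Each module gets flanking guide sites for release from the T-DNA.

Building only the familiar left-end version could hide the whole benefit, since it may do nothing where the right-end version gives a gain of severalfold. I might then blame polymerase III termination and change promoter class needlessly. U6 can help even with a 2-kb insert, perhaps because opening the duplex needs only a short transcript. Or I might settle for the bare donor and finish regeneration empty-handed.

For the screen, I will use an in-frame reporter with an intron and hold the nuclease and guides fixed. Two days after infiltration, each reading gets divided by the promoterless reading. Three independent experiments are my minimum. Any null applies just to the layout tested. I will carry the strongest donor forward, with right-end reverse as my choice if I cannot screen.

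Two additions are worth considering. One is vCas9, which makes staggered cuts. The other is tethering, with piggyBac terminal repeats flanking the donor and integration-defective transposase fused to Cas9. That fusion belongs at the C-terminus to preserve cutting. Their benefits will not multiply.

I will size regeneration as n = ln(0.05)/ln(1−p), which gives a 95% chance of at least one knock-in. A frequency p of 9% needs 32 plants, while 3% needs about 100. Candidates must pass sequencing of both junctions from beyond the arms, a full-length check and a progeny segregation test.

The placement evidence is limited, so my locus may prefer the other end. I cannot claim transcription is responsible without an inactive-promoter control, or assume this carries over to single-stranded donors or other delivery methods.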